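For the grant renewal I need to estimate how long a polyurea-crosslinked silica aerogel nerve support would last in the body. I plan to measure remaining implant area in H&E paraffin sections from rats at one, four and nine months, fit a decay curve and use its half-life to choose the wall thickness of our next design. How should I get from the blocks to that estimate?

My curve will mean nothing unless the implant stays on the glass. This aerogel adheres poorly to silane, Superfrost and poly-L-lysine and readily leaves 5 µm sections early in H&E, so I could calculate a half-life for something that never degraded. I will use egg albumin-coated slides, which retain it, and inspect trial sections before dewaxing and after coverslipping. Blocks that give unexplained gaps get recut onto albumin or marked not assessable, never entered as zero. I will fit the curve and choose a wall thickness only after ruling out preparation loss.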